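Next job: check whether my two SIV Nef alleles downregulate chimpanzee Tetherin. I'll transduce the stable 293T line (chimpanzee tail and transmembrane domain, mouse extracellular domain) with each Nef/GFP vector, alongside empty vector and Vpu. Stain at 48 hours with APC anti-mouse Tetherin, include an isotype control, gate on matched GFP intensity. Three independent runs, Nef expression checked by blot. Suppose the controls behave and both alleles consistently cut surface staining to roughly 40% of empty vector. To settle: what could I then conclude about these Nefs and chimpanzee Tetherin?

If I picture myself as this Tetherin molecule, I am cycling between the surface and endosomes with my mouse portion facing away from the cytosol. Over the first day after transduction, Nef accumulates on the inner face of the membrane. It meets my chimpanzee tail, including the DDIWK region that governs sensitivity, and links me to AP-2 for internalisation. Could my mouse ectodomain mislead here? It might alter my baseline trafficking or how well I tether virions, but Nef never touches it, and I carry it in the empty-vector cells too. It is very unlikely to create a 60% Nef-dependent loss.

At 48 hours, Nef is still present and I am still being removed. During harvesting and cold staining, my trafficking largely stops. Any damage from detachment affects my counterparts in the control cells equally, and matched GFP gating makes the comparison fair.

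Back at the bench, I would conclude that both Nefs reduce surface Tetherin bearing the chimpanzee tail and transmembrane domain by about 60% in 293T cells, which is good evidence that they downregulate chimpanzee Tetherin itself. I would name the chimera when reporting this. Claims about degradation or rescued virion release would need their own assays.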